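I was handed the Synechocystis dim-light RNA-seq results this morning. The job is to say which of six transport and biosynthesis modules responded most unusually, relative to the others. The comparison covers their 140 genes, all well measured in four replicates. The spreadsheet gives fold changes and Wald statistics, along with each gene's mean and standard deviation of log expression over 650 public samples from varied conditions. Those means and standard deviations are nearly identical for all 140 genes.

Bacterial genes usually differ in how far their expression ranges across conditions, and their fold changes partly reflect that plasticity. If my list mixed freely swinging stress genes with tightly held metabolic ones, the former would tend to win whatever the treatment. I would then estimate plasticity from the public samples and regress it out before ranking.

Does that apply here? Plasticity is the standard deviation across conditions, corrected for mean expression. Both columns are essentially flat across my genes, so their plasticities are essentially equal. No module has a head start, and a regression would have nothing to remove. The public collection is large and varied enough for me to trust that.

So I'll do the ordinary thing. I'll sort the 140 genes by log2 fold change, run preranked enrichment with the six modules, and correct for multiple testing. I'll put the Wald ranking beside it to show whether noisy estimates affect the order. The write-up will say that the conclusions are relative to this set of genes.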